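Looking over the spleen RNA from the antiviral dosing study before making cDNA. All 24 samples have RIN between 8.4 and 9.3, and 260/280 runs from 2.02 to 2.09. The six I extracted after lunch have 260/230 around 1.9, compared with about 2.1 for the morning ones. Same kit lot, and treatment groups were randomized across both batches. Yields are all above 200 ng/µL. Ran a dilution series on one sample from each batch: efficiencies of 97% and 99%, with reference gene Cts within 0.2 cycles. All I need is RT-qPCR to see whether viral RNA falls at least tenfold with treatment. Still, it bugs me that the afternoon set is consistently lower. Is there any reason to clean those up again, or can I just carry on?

Carry on, there's no reason to clean them up. A 260/230 of 1.9 is fine for RT-qPCR, and your RINs, 260/280 ratios and yields are all good. Another cleanup would lose RNA and add a handling step to just six samples.

The small, consistent shift is probably a trace of guanidine salt from slightly different washing or column handling, which that ratio picks up at levels well below those that trouble the enzymes. Your dilution series is the more relevant test, and efficiencies of 97% and 99% with matching reference Cts show no sign of inhibition. A tenfold drop is about 3.3 cycles, far larger than the 0.2 between batches, and randomization protects the treatment comparison anyway.

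Note the extraction batch in your sample sheet and make cDNA from all 24 together, with the same RNA input, one master mix and your usual no-RT and no-template controls.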